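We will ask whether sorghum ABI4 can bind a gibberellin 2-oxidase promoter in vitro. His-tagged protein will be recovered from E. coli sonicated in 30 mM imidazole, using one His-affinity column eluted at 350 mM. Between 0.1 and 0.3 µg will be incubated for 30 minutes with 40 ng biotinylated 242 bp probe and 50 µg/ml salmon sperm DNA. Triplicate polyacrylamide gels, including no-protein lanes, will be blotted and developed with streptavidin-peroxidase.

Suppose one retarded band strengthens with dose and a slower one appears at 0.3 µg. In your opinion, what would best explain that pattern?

The best explanation is that ABI4 binds the promoter fragment, with one molecule bound in the first retarded band and a second loading onto some probes at the highest dose.

The amounts suit this reading. The probe comes to roughly 0.25 pmol, and 0.1 to 0.3 µg of a protein of around 30 kDa is roughly 3 to 10 pmol. With protein in excess, the strongest site should fill first, followed by a second as the concentration rises. A 242 bp fragment has ample room for both, and the added mass slows the complex further.

A single affinity column will leave some E. coli protein, so could that be responsible? Loading in 30 mM imidazole removes most weak nickel binders, and any DNA-binding survivor should be a small fraction of an already small dose. In a typical 20 µl reaction, it would also meet about 1 µg of salmon sperm DNA, a 25-fold excess over probe, which would absorb most nonspecific binding. To build up a clear band and then a second complex, it would need to be unusually abundant or strongly prefer this particular fragment. Neither is likely, whereas ABI4 is the deliberately enriched protein and carries an AP2 DNA-binding domain.

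If the pattern repeats across the three gels and is absent from the no-protein lanes, it supports ABI4 binding this promoter in vitro, probably at more than one position.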